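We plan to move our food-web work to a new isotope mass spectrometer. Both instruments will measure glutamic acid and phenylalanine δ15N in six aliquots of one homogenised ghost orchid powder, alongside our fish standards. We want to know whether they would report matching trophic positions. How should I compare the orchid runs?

Trophic position uses one measurement to correct another, which misleads if the correcting quantity shifts. Air bubbles do this in spray testing, swelling the droplet diameter by which spread is divided.

In fungus-fed plants, phenylalanine can sit 11–20‰ above the fungus while glutamic acid hardly moves. Their difference looks autotrophic, so nutritional studies need each compared separately with green neighbours and fungus. To distort your comparison, however, that enrichment would have to differ between the materials your instruments receive, and both get the same powder.

Use the ordinary formula, (Glu − Phe + 8.4)/7.6 + 1, for every run, and judge the mean difference between instruments against the scatter among aliquots.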